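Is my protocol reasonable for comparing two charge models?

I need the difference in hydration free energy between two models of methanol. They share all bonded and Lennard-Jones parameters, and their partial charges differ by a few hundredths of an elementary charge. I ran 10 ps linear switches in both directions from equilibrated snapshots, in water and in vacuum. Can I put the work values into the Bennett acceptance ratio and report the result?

Yes, the standard analysis suits this calculation.

Fast linear switching runs into trouble when the surroundings must rearrange abruptly. The typical case is a bulky solute appearing in water, where molecules remain inside it and are ejected late at a large cost in work. There it helps to add enveloping distribution sampling to soft-core interactions, with a negative s parameter and a moving energy offset, so that the cavity opens earlier.

Your models have identical Lennard-Jones parameters, so the cavity exists throughout. The water only has to adjust slightly to new charges, and a feedback path would offer little.

Apply Bennett to each leg separately, defining both from model 1 to model 2. Then calculate ΔΔG_hyd = ΔG_water − ΔG_vacuum. A negative answer means that model 2 is more favorably hydrated. Bootstrap over independent switches for each leg's uncertainty, and combine the two in quadrature.

As with any switching calculation, plot the forward and negated backward work histograms. They should overlap well for such a small change, and if they do, report your value.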